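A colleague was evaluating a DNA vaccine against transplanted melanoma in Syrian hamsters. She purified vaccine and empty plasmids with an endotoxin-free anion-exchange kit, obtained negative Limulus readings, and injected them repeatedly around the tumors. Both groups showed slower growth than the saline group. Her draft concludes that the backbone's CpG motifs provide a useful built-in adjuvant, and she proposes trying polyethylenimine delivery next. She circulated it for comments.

The adjuvant conclusion is premature. Kit-purified plasmid can slow tumors despite passing an endotoxin test, then lose most of that activity after Triton X-114 extraction. Since the sequence is unchanged, the likeliest cause is a bacterial contaminant that the test misses. It could also be assisting her vaccine. She should process both plasmids alike, using endotoxin-free reagents.

1. Equilibrate the detergent by mixing it with ten volumes of TE, pH 8.0. Leave it for six hours at 4°C and overnight at 37°C. Retain the bottom layer without the cloudy interface. Complete three rounds and store at 4°C.
2. Adjust the plasmid to 0.8 mg/ml in TE, then add sodium acetate, pH 5.2, to 0.3 M.
3. Vortex with 0.03 volumes of the prepared detergent and leave on ice for 15 minutes.
4. Separate the phases at 37°C for ten minutes. Centrifuge for two minutes at 400 × g at room temperature, because cold merges them again.
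5. Move the upper phase, which holds the DNA, into a clean tube. Perform steps 3 to 5 twice more.
6. Add 0.7 volumes of room-temperature isopropanol, pellet the DNA, and rinse with cold 70% ethanol. Allow one to two days in TE at 4°C to dissolve it, and dilute in PBS for dosing.

The decisive check is in animals, as Limulus readings may be negative throughout. She should compare PBS with extracted and unextracted vector from a single batch, matched for dose and supercoiled fraction. Growth curves are essential because survival may not shift. Loss of the delay would implicate contamination, while persistence would justify examining DNA sensing.

Extracted vector should remain her main comparator, since clean DNA can be mildly stimulatory. Polyethylenimine complexes will need their own empty-vector group, as extraction does not address carrier effects.

This precaution rests on small mouse experiments from one laboratory, and the contaminant is unknown. She must measure how much it matters in hamsters.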